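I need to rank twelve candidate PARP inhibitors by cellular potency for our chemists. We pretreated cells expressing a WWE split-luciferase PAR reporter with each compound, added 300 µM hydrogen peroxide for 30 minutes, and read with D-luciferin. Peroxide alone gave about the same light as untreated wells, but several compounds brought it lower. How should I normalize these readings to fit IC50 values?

Repeat the challenge before fitting anything, because 300 µM peroxide has probably suppressed the response you meant to inhibit. This reporter typically rises over just 12.5–50 µM, though your cells may differ. Test doubling doses from about 3 to 200 µM, choose one on the ascending portion, and rerun the compounds there in both sensor cells and matched nonbinding R163A cells. Express each line as mean treated signal over mean vehicle signal. Fit IC50 values only where the sensor falls and the mutant holds steady. Dimming both indicates interference and would give a false potency.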